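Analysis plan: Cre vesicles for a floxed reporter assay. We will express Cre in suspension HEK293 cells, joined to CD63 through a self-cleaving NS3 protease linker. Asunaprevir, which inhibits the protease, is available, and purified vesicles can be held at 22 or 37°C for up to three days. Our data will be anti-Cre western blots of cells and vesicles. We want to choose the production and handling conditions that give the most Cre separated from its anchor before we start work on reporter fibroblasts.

The main batch will be made without asunaprevir and will not be warmed. Inhibiting the protease during production and then incubating the purified vesicles would leave Cre tethered. Vesicles made under the drug contain almost entirely intact fusion, whereas drug-free vesicles yield cleaved Cre with some fusion remaining. Neither kind releases appreciably more in up to 72 hours at 22 or 37°C.

1. We will transfect in serum-free medium. Alongside the main culture, we will grow a small one with 3 µM asunaprevir to mark the fusion and another expressing unanchored Cre.

2. We will harvest at 48 hours and isolate at 4°C by differential centrifugation, iodixanol flotation and a PBS wash. Vesicles will be used fresh or stored at −80°C.

3. We will blot cells and equal amounts of vesicles, scoring cleaved Cre near 38 kDa and fusion near 100 kDa. Unanchored Cre should appear only in cells. If it also appears in vesicles, we will investigate passive loading or contamination.

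4. We will blot small portions of both anchored preparations before and after warming. Drug or warming would be adopted only if it gave more cleaved Cre than the drug-free, unwarmed sample.

5. We will digest vesicles with proteinase K, with and without detergent. Cre that is lost only with detergent will be reported as enclosed. We will not claim that it is free inside intact vesicles, because cutting could occur during isolation or lysis.

6. If cleaved Cre is scarce, we will substitute the C1A/S155D DnaB mini-intein, which yields more and likewise gains nothing from warming.

Delivery will be a separate endpoint, since it is not established for NS3 vesicles. Intein-loaded vesicles give reporter activity with chloroquine and not without it, so we will include about 50 µM after checking toxicity in our fibroblasts. The drug-free, unwarmed batch is the one we will prepare for that assay.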